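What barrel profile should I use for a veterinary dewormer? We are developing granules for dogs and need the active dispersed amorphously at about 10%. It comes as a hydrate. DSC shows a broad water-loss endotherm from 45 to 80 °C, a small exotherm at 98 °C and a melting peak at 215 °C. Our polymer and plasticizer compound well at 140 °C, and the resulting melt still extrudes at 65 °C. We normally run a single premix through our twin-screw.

That small exotherm at 98 °C is the telling feature. Coming after water loss, it suggests that your active becomes disordered and then crystallizes again. A premix would probably go through both events before the polymer had melted, leaving you to dissolve a high-melting crystal. Changing where the active enters matters more than tuning the ramp.

Send just the polymer and plasticizer through the first kneading sections at 140 °C. Cool the remaining barrel and die to about 65 °C, and check the actual melt, which can run 5–10 °C above the setting. Use another feeder to drop the hydrate into this cooled melt, with a 90° kneading block starting right after the opening. It will then shed its water while being worked into fluid polymer. Do not predry it, as anhydrous crystals encourage recrystallization.

Support for this comes from just one drug and carrier, so make a matching run with your anhydrous form and view both between crossed polarizers. If you see crystals, try stronger, earlier kneading or less active before more heat.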